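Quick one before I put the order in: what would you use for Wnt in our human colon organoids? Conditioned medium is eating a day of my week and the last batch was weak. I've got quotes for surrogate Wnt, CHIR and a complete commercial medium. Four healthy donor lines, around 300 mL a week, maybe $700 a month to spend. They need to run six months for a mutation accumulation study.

I'd order the surrogate Wnt, ideally the next-generation Fc fusion. It supports long-term human colon culture and removes the batch swings that could change division rates or select clones during your study.

Start at 0.5 nM and compare 0.1 and 0.25 nM over two or three passages in all four lines. You'll use about 1.3 L of medium a month, or 0.65 nmol of surrogate at the top dose, so check your quote against that. Keep R-spondin and Noggin in the recipe. If your conditioned medium is L-WRN, you'll need to replace those too, which could strain the $700. Making R-spondin conditioned medium in occasional large batches is the easiest saving.

Complete commercial medium is the better choice if time matters most, but at your volume it will probably exceed the budget. CHIR is cheap and useful for short experiments, but it maintains normal colon lines less reliably, and GSK3 inhibition can disturb chromosome segregation, which is a bad confounder here.

Ask for a bulk price on one lot covering seven or eight months, and store single-use aliquots at −80°C with carrier protein. Finish the switch before cloning and taking baseline DNA, and use the full 0.5 nM with 10 µM Y-27632 for the single-cell steps. Freeze each line monthly so that contamination can't cost you the whole run.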